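A microbiologist would reasonably expect bacteria that recover from an oxidant in broth to survive it on plates. With Bacillus subtilis and diamide, even a fifth of the broth dose can leave plates bare. Cells in liquid probably exhaust the chemical together, which scattered cells cannot do.

An RNA biologist might equally expect one conversion to serve every site of the methyl mark m1A, which is detected through copying stops and errors. But the copying enzyme passes some sites unnoticed more often, possibly owing to folding. Both workers have treated a local relationship as a constant.

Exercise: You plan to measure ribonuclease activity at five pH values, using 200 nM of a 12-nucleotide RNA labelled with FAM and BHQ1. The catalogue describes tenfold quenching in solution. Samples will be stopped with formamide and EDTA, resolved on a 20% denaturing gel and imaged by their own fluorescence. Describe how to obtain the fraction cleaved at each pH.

Solution: The available conversion belongs to one environment and the measurement to another, so using it would project the first onto the second. Like the broth dose or the well-detected methyl site, the catalogue value sets an expectation that may not travel. If gel bands are less quenched, it inflates the intact pool, and useful pH conditions appear poor.

As it happens, BHQ1 can emerge from denaturing electrophoresis with little quenching left, probably because it is chemically changed. Limited evidence puts product at about 1.7 times the brightness of intact probe. At that ratio, a tenfold correction turns 50% cleavage into about 15%, while no correction gives 63%.

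Determine your own ratio, f, from equimolar fully cleaved and intact standards on the same unstained gel. From background-subtracted product and substrate bands, calculate P/(P + f × S). Check the denominator across equally loaded lanes: if it falls as cleavage increases, f is too large or material is being lost.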